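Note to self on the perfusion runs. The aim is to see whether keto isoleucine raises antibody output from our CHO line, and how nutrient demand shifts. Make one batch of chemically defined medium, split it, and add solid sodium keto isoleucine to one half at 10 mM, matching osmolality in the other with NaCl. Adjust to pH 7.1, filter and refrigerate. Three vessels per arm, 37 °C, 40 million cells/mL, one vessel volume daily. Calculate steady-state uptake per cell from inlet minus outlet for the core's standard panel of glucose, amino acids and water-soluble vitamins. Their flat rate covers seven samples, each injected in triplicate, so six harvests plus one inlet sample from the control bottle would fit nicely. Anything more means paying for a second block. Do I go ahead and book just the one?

Seven samples are enough if the control bottle tells us what enters both sets of vessels, so let's see whether it does. Both halves come from one batch, which removes differences in the original formulation. Adding a solid causes negligible dilution, and we match osmolality and pH. Cells can convert keto isoleucine to isoleucine, but that happens in the vessel and is part of the net exchange we want to measure.

The time in the bottle is harder to dismiss. We are adding a reactive alpha-keto acid at 10 mM to only one half, then storing it. Such compounds can form adducts with cysteine, if the free thiol is present, and they scavenge peroxide, which could change how well oxidation-sensitive amino acids and vitamins survive. Vitamins are typically present at micromolar levels, so even a minor side reaction could matter. Refrigeration slows this chemistry without excluding it. We don't know that the bottles will diverge, but the proposed samples could never tell us.

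Any such difference would enter our calculation as a change in cellular demand. Suppose, purely for illustration, that a nutrient is at 100 units in the control feed and 80 in the supplemented feed, and both cultures consume 40. The outlets would read 60 and 40. Using the control inlet for both, we would report uptakes of 40 and 60, a 50% increase that never happened. All three vessels would agree because they share the feed, and triplicate injections would only make the wrong answer look more precise.

We could free a slot by dropping or pooling a harvest, but with three vessels per arm we need that replication. The antibody comparison would be unaffected by the missing inlet, yet nutrient demand is half our aim.

The feeds may turn out identical, but I am confident that finding out is worth the fee. We should book the second block and calculate each arm's uptake from its own inlet, sampled from the feed in use when we collect the steady-state harvests.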